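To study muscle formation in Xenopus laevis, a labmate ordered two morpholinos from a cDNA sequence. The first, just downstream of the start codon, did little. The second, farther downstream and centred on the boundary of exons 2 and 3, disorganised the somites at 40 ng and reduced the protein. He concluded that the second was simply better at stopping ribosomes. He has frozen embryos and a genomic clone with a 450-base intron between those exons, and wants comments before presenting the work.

His explanation is doubtful, because morpholinos generally become poor translation blockers as their targets move well beyond the start codon. The effective oligo also has a possible second action. In unspliced RNA, each half of its target borders a splice site, and a run of about 12 paired bases can be enough to keep an intron from being removed. The blot could look the same either way.

Retention by such oligos is not well documented, and neither its frequency nor its completeness is known. He should settle the question in his own embryos.

He should begin by placing both targets on the genomic clone and counting the unbroken matches beside each boundary. The weaker oligo deserves attention too. If it lies entirely within exon 2, it could cause some skipping of that internal exon, as even an oligo over the start codon can.

The essential experiment is RT-PCR on embryos that received 40 ng. Primers in exons 2 and 3 designed to give 200 bases from mature message would give 650 with the intron retained. Both bands should appear if inhibition is partial. This intron is short enough to need no intronic primer. A second pair, in exons 1 and 3, would reveal skipping as a product shorter by the length of exon 2.

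A 650-base band alone proves little, since contaminating DNA and normal precursor yield it too. He must show that it remains after DNase, is lost without reverse transcriptase, and is more abundant than in control-injected siblings. He should then sequence it and search for premature termination codons.

Next he should measure how far the 200-base product falls relative to a reference transcript. Nonsense-mediated decay may destroy retained RNA, making the upper band a poor gauge of knockdown.

Finally, he needs to check splicing of close paralogues and obtain the somite defect with an effective, non-overlapping morpholino. For now, his slide should report reduced protein and leave the mechanism undecided.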